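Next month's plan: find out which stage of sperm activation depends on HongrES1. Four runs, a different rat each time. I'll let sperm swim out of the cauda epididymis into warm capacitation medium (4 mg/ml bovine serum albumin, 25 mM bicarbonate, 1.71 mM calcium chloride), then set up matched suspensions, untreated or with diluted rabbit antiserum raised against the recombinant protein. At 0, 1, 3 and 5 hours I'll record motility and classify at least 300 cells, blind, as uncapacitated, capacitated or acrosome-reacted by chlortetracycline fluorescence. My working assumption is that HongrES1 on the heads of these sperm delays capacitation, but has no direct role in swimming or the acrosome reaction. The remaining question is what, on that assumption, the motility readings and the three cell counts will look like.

I start with what the antiserum should do. If HongrES1 on the sperm head acts as a brake, and the antibodies neutralise or displace it, cells should leave the uncapacitated state sooner. The medium supports capacitation anyway, so I am looking for a faster shift on top of one that also occurs in untreated sperm.

Could rabbit serum produce that shift by itself? It contains albumin and lipoproteins that accept cholesterol, but the medium already supplies 4 mg/ml albumin. At an illustrative 1:100 dilution, serum would add only roughly 0.4 mg/ml, and less at higher dilutions. It would need to rival the existing stimulus to explain a large change, which seems unlikely. Complement damage or agglutination could also occur, but I would expect those to reveal themselves as clumping, lost motility or lost acrosomes. Matched preimmune serum, with both sera heat-inactivated, would make the attribution firmer without changing my prediction.

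I also wonder whether more capacitated cells must mean more acrosome reactions. Capacitation makes sperm competent to react, but there is no zona, progesterone or ionophore here to trigger them. Spontaneous reactions should remain a minority, so any secondary increase should be small and late.

On the working assumption, I expect motility to be similar in both suspensions at each time, declining gradually over five hours. At time zero, the counts should match, with most cells uncapacitated. The uncapacitated count should then fall faster with antiserum, and the capacitated count should rise by about the same amount. That gap may emerge by one hour and should be clear by three, possibly narrowing at five if untreated sperm catch up. Acrosome-reacted counts should stay low and rise slowly, with little difference between arms. That pattern would place HongrES1 at capacitation, although its role in an induced acrosome reaction would remain untested.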